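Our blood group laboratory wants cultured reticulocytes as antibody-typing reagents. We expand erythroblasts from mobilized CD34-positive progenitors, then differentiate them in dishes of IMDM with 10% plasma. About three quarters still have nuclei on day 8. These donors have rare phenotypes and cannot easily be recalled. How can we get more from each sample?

Try changing the base to human plasma-like medium (HPLM). IMDM can restrain enucleation even with that much plasma, whereas HPLM may give about double the rate and extra cells. Supplement it simply with 2% human serum as the cholesterol supply, 3 U/mL erythropoietin and 500 µg/mL holo-transferrin. Feed on days 3 and 6, and collect around day 8. CD34-derived erythroblasts mature in this formulation, but evidence on their gain is thin. Before committing rare samples, compare reticulocytes per seeded cell in both bases using three ordinary donors, holding everything else constant.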